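At the edge of a flexible loop in one DNA polymerase sits an arginine that touches the DNA being extended. The customary loop deletion includes it and cripples the enzyme. A deletion one residue shorter leaves activity roughly normal, so the larger cut makes the loop seem far too important.

Modellers meet a similar difficulty when they shuffle a trained neural network's connection strengths to erase learning. Performance collapses, probably because some neurons also lose adequate inhibition. An untrained network with the same overall balance of excitation and inhibition can perform almost as well as the trained one.

The mechanisms differ, but both interventions destroy more than the thing being tested.

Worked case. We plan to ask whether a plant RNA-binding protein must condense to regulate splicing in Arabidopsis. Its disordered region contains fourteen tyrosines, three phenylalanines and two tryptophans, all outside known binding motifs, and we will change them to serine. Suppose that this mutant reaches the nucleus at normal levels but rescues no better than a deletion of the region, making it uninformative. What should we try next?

One construct here alters three kinds of residue together. When parts have several duties, the combined damage is easily charged to a single duty. The nineteen substitutions resemble the oversized deletion or the shuffle, and a rare aromatic might be the overlooked arginine. If so, the result would overstate the need for condensation.

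That is only a suspicion for this protein, but it holds for TDP43. Two tryptophans outside its conserved helix support splicing without being needed for droplets, whereas replacing only phenylalanines blocks condensation and largely preserves splicing.

The dispensable type must be established afresh. Start by changing the most abundant, here tyrosine, to serine, and widen the substitution only if condensation persists. Mutate the phenylalanines and tryptophans separately. Compare condensation and splicing at matched expression. One noncondensing variant that rescues would argue against a requirement, however badly the broad mutant performs.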